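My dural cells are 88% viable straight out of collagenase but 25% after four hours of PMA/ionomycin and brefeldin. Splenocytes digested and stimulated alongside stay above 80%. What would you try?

I would stimulate the dura whole and digest it afterward. Cells may leave the digest stressed but still excluding dye, and stimulation finishes them off. For mouse dura, use RPMI with 10% FBS, 10 mM HEPES, 20 ng/mL PMA, 1 µg/mL ionomycin and brefeldin for four hours at 37°C in 5% CO₂. Then digest with brefeldin present, since its block is reversible, and add back any cells spun down from the medium. The size of the benefit is uncertain, so compare both orders on a few matched duras.

Spleen is a forgiving control, being mostly lymphocytes cultured at high density, and can stay in suspension. In your existing data, gate on CD45 and T cell markers before viability. If the dead cells are mainly fibroblasts, endothelium and neutrophils, your T cells may be fine.

If reversing the order doesn't help, split pooled, digested dura into medium alone, brefeldin alone and the full cocktail, and count live T cells with beads at zero, two and four hours.

- Death in medium alone points first to digestion injury. Try collagenase D at 1 mg/mL with DNase I at 0.1 mg/mL for 20 to 30 minutes at 37°C. Triturate gently, quench with cold medium containing serum, and wash twice.
- If a gentler digest doesn't help, suspect sparse culture. Pool two or three duras per round-bottom well in 100 to 200 µL of RPMI with 10% FBS, HEPES and 50 µM 2-mercaptoethanol. Adding 100,000 congenic or dye-labeled splenocytes also supplies density and an internal control.
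- Death only with the full cocktail suggests overstimulation, often from ionomycin. Try 20 ng/mL PMA with 250 to 500 ng/mL ionomycin for three hours, checking that the cytokine signal holds.
- Death with brefeldin but not medium calls for a shorter exposure at 5 µg/mL or less, or a trial of monensin.

If you are selectively losing resident memory T cells or Tregs from mouse dura, NAD released during preparation may be killing them through ARTC2 and P2X7 once they warm up. Injecting an ARTC2-blocking nanobody about 30 minutes before harvest protects against this.

Should viability stay poor, measure cytokine transcripts in freshly sorted T cells. Judge each change by live T cells recovered per dura, since percentages miss cells that have disintegrated.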